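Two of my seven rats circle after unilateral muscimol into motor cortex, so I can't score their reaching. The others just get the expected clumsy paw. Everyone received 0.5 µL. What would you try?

I'd cut the volume to 0.2 to 0.3 µL at the same concentration. Circling suggests muscimol is spreading beyond the forelimb area, into medial frontal cortex or underlying striatum.

- Check injector projection in those two rats, aiming about 1.5 mm below dura. A shorter injector can rescue a deep placement.
- Infuse at 0.1 µL/min and wait two minutes before withdrawing to limit backflow.
- Retest after 48 hours, filming from the start. Clumsiness followed by circling suggests diffusion, whereas immediate circling suggests placement.

If they still circle, halve the concentration. Failing that, check placement and spread with fluorescent muscimol before perfusing. Once a dose works, rerun all seven on it so the scores are comparable.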